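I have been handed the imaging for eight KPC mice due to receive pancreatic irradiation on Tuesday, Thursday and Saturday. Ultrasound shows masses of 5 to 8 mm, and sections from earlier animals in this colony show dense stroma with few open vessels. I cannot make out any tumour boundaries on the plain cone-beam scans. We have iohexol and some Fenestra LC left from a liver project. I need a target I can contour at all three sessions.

Most people would try intravenous iohexol first, but it clears without enhancing these tumours. That failure does not exclude slow uptake. Fenestra LC accumulates despite the stroma, leaving patches as bright as liver after 24 hours.

I will therefore inject the supplier's dose intravenously on Monday and scan on Tuesday, contouring the entire uneven mass, dim parts included. Enhancement can persist for six days, so I will look before redosing on Thursday or Saturday. Since few mice underpin this approach, I will check my outlines against ultrasound.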